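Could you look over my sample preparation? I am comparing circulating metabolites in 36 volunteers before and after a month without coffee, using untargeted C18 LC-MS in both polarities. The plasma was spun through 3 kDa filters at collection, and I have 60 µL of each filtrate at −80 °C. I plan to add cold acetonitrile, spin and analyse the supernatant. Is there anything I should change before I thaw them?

Most people would simply add cold acetonitrile and spin, and for your samples that is the right choice.

With whole serum or plasma, I would first bring the sample to 1% formic acid by volume. Direct precipitation can give weaker, more variable signals there, probably because hydrophobic metabolites stay bound to carrier proteins and end up in the pellet. Your samples, however, have passed through 3 kDa filters. Albumin and the other carriers stayed behind with whatever they held, so acid would have nothing to release.

Go ahead as planned. Thaw on ice, add 200 µL of cold acetonitrile containing your internal standards to 50 µL of filtrate, and vortex for 30 seconds. Chill for 30 minutes, spin at 16,000 × g for 15 minutes at 4 °C, and collect the supernatant. Expect little or no pellet.

Prepare a pooled control and filter blanks alongside, and randomise the injection order. When you report the results, describe them as changes in the filterable fraction, since these are not total plasma levels.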